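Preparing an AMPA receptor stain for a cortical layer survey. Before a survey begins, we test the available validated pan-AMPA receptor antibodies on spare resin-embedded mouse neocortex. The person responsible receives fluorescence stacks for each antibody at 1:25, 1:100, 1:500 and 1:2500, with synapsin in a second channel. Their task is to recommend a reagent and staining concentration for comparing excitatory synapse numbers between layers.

These stacks come from array tomography. Embedded tissue is cut into ribbons of 70 nm sections, immunolabeled, imaged and aligned, so one synapse can appear on successive sections.

1. Confirm that each stack covers at least three consecutive co-labeled sections, allowing puncta to be followed in depth. One validated reference usually suffices.
2. Compute foreground probability as p = Φ((intensity − mean)/SD), with Φ the standard normal cumulative distribution. Use each channel's own image statistics, because brightness differs between stains.
3. Multiply probabilities over 0.2 × 0.2 µm and demand signal on two consecutive sections. Single-section detection often blurs rankings, so keep it for sparse targets or poor alignment.
4. Combine receptor and synapsin probabilities in a 0.6 µm window, since they lie adjacent. Use 0.2 µm for a colocalizing reference.
5. Threshold at 0.9 initially, examine a small region, and use the settled cutoff everywhere for comparability.
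6. Calculate density = detected synapses/volume and synaptic fraction = detected synapses/receptor puncta.
7. Choose each antibody's dilution to preserve density, sacrificing some only for a large improvement in fraction. This step matters most. You might expect fraction to peak between off-target binding at high concentration and background at low concentration. Instead, it tends to stay roughly level over a hundredfold range while density drops about two- to eightfold. Both kinds of puncta are being lost, so a stain that misses most synapses can still look specific.
8. Rank the antibodies chiefly by fraction, which is less sensitive to dilution, and resolve ties by density. Remember that fraction also reflects real extrasynaptic receptors and cannot rule out cross-reactivity.
9. Look for artifacts. Density far above 1 per µm³ suggests nonspecific binding, highly variable punctum volumes suggest clumping, and fractions above one indicate split puncta.
10. Plot both measures against dilution, without reading much into small humps. Flatness has been little tested and may fail with fixed intensity thresholds, poor antibodies or further dilution.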